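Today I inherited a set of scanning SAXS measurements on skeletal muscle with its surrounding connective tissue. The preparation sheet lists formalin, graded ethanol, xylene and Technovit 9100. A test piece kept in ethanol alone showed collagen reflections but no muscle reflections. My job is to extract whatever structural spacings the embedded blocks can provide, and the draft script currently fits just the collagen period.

I cannot predict the blocks from the ethanol piece, or from collagen's durability. The full protocol can reverse that outcome, erasing collagen peaks while retaining muscle peaks at about 1.4 times native q.

I will therefore pool equatorial sectors and fit two broad Gaussians plus background, starting near 0.25 and 0.43 nm⁻¹. Any spacings, d = 2π/q, will describe shrunken tissue. The collagen fit stays off unless pooled meridional profiles reveal a 64–67 nm repeat, though missing peaks would not mean missing collagen. Evidence for this reversal is slim, so those profiles will decide.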